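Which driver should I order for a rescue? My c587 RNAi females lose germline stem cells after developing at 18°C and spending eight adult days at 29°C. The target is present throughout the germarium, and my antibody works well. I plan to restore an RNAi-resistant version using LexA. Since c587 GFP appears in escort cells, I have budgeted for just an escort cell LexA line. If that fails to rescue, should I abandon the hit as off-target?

Your phenotype arises from every cell the hairpin depletes, and Gal4 too weak to show GFP may still silence. With c587, expect that to include cap cells besides escort and early follicle cells, even after cool rearing. Escort-only rescue could therefore fail for a real hit.

The evidence covers few proteins, so stain yours on the same schedule before ordering. Compare background-subtracted cap cell intensity with that of control cap cells. If it is reduced, plan cap cell, escort cell and combined rescues, and confirm by staining where each restores protein.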